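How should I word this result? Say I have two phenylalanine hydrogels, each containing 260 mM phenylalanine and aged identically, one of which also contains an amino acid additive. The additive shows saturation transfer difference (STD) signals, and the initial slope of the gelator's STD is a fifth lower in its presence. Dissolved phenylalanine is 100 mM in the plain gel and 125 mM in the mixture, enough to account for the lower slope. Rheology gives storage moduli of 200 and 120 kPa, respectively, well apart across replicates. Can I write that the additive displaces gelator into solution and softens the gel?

Yes. With those readings, that is the right conclusion.

Displacement is a poor inference when it rests only on a fall in gelator STD. In phenylalanine gels with amino acid additives, that fall accompanies stiffening, softening and unchanged stiffness alike, and a reference containing more gelator confuses matters further. Your two gels contain equal phenylalanine, however, and the amount released accounts for the fall. You also have the softening directly from rheology. You can write it up in the ordinary way.

1. State the compositions and ageing conditions, making clear that both gels contain 260 mM phenylalanine.

2. Give the STD result. Define STD as (I₀ − Isat)/I₀, where I₀ is the reference intensity and Isat is the intensity with the network saturated. Report the fits to STD(t) = STDmax[1 − exp(−kt)] and the 20% decrease in the initial slope, STDmax × k. Present the additive's own STD as evidence that it contacts the network.

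3. Work out the mass balance by subtracting dissolved phenylalanine from the total. The plain gel has 260 − 100 = 160 mM in the solid network, and the mixture has 260 − 125 = 135 mM. The net release is therefore 25 mM, or about 16% of the phenylalanine in the plain gel's network.

4. Report the mechanical change. Going from 200 to 120 kPa is a 40% decrease in storage modulus. Include the replicate spread and the frequency, strain and temperature you used.

5. Put the argument in order, leading with the release of gelator, following with the STD change that it accounts for, and finishing with the rheology.

For your concluding sentence, write: "At equal total phenylalanine, the additive caused net displacement of gelator from the network into solution and softened the gel."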